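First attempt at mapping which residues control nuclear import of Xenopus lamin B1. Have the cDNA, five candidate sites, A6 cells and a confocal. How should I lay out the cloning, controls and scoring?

I'd make GFP fusions, mutate each site separately, and score the nuclear to cytoplasmic ratio. Put monomeric GFP at the N terminus, because the C-terminal CaaX motif must stay free for processing. CMV promoters work in A6 cells. First align your candidates against the known lamin NLS, the basic cluster between the rod and Ig fold, since that is the likeliest control point.

Use site-directed mutagenesis to make five single-site mutants and one combining all five, which catches redundancy. Change basic residues to alanine, and make both alanine and aspartate versions of any phosphosites. Sequence each whole plasmid. Your controls are wild type, an NLS-disrupted mutant and GFP alone.

Build the wild type and every mutant twice, with CaaX intact and with its cysteine changed to serine. The farnesyl anchor can stick lamin to cytoplasmic membranes, and may also hold an import-defective mutant at the nuclear envelope so that it looks normal. How much it hides in Xenopus B1 is uncertain, so check both versions before ruling out a site. Compare each mutant with wild type in the same background, since losing the anchor itself weakens rim targeting.

Grow the cells at about 26 to 28 °C in amphibian-strength medium, and optimize transfection with wild type first, as efficiency can be low. Fix at 24 and 48 hours in 4% formaldehyde for 10 to 15 minutes, then stain with DAPI. The early point matters because slow importers can catch up. Check by anti-GFP western that the fusions are intact.

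Take mid-nuclear sections at fixed, unsaturated settings. Use DAPI to define the nucleus, expand the mask slightly to include the rim, and measure a cytoplasmic ring outside it. Subtract background and score 50 or more dim to moderate interphase cells per construct, blinded, in each of three transfections. Treat the transfections as your replicates, and record rim staining and aggregates separately. Plotting ratio against total brightness will expose overexpression effects.

Confirm hits by moving the wild-type and mutant region onto GFP fused to pyruvate kinase, which is too large to diffuse in. That separates import from assembly or retention. If differences are subtle, bleach the whole nucleus in live cells expressing this reporter and compare refilling rates.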